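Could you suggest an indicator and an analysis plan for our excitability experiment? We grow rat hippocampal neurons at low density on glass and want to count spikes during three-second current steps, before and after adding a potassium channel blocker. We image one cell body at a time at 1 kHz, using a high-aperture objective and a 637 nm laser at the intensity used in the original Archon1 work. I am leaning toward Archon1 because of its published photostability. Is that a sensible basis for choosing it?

Yes, it is. Published photostability can mislead when a lamp or LED excites Archon1 weakly and the signal is averaged over a patch of tissue. Such recordings can be dim and lose several percent within seconds, possibly because fading autofluorescence makes up much of the light. You are measuring individual cells under a strong red laser, which is where Archon1 earned its reputation. The published figures are a reasonable guide, and ordinary single-cell processing will do.

1. Choose healthy neurons with clear membrane fluorescence. Confirm the laser intensity at the sample, and keep it and the camera settings fixed throughout the experiment.
2. Record each current step with a short stretch of rest before it. Close the shutter between sweeps to limit unnecessary exposure.
3. Draw a region around the cell body and average its pixels in each frame. Subtract the mean of a nearby cell-free region to remove camera offset and stray light.
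4. Take the mean corrected fluorescence before the step as F0, and calculate ΔF/F = (F − F0) / F0. Archon1 brightens on depolarization, so spikes point upward.
5. For spike detection, subtract a running median with a window much longer than a spike. This removes the plateau produced by the current step. Keep the unfiltered trace for any questions about slower voltage changes.
6. Set a threshold well above the resting noise, and check the detected events against the electrode recording in a few cells. Inspect the traces with the blocker too, since broadened spikes should still be counted only once.
7. Compare spike counts at matching currents within each cell, and include vehicle-treated cells to account for changes over time.

Expect little fading over a three-second step under these conditions. You can go ahead with Archon1 as planned.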